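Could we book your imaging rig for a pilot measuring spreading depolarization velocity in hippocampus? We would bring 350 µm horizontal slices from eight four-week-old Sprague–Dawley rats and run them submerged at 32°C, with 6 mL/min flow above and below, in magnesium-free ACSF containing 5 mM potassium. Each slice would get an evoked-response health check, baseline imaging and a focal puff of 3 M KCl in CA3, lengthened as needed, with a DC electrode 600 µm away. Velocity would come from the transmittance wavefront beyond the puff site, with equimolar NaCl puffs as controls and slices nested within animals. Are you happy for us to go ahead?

The first thing a velocity measurement needs is a wave, and CA3 is generally harder to drive into spreading depolarization than CA1. Fast submerged perfusion adds to the difficulty by carrying potassium away. In ordinary ACSF, I would worry about getting only a local response around the pipette.

Does that worry survive this recipe? Mostly it does not. Removing magnesium relieves the NMDA receptor block, 5 mM potassium brings the tissue closer to threshold, and four-week-old hippocampus is mature enough to support propagation. The adjustable puff gives further room, and finding the necessary duration is a reasonable job for a pilot. Meanwhile, perfusing both faces at 32°C makes hypoxia unlikely at this thickness, and the evoked response will identify poor slices.

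Could the camera mistake the puff for a wave? A 3 M solution will change transmittance osmotically and may move the tissue, but equimolar NaCl controls for both effects. Measuring beyond the puff site also helps, since passive diffusion slows and fades with distance. A sustained front that reaches the electrode together with a large negative DC shift would be hard to explain any other way.

The remaining risk comes from the excitability that makes induction feasible. Horizontal slices in this medium are likely to produce epileptiform bursts, and some may depolarize spontaneously. Bursts spread far faster than a front moving at millimetres per minute, so the two should be distinguishable. An unnoticed spontaneous wave matters more, because incompletely recovered tissue could slow or block the next one. A short imaging baseline might miss it, whereas the electrode already in place would catch it at almost no cost.

Eight animals, with slices nested within them, should give a useful first estimate of velocity and its variability in this hyperexcitable condition.

Yes, please book the rig. Just keep the DC recording running from the time each slice settles in the chamber. If it shows a spontaneous spreading depolarization before the puff, analyse that slice separately, and otherwise include it as planned.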